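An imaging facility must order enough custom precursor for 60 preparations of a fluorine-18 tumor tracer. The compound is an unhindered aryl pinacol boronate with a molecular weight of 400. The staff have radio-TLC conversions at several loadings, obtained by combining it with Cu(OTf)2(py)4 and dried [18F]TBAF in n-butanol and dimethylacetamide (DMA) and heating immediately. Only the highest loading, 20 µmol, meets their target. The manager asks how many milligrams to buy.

The purchase follows from the loading n, in µmol, as mass in mg = 60 × n × 400 / 1000 = 24n. Reading n from the existing data gives 480 mg.

However, each conversion is the fraction of fluoride that reached product through a copper intermediate. Both fluoride and the aryl group must reach the copper, so their order of arrival can matter. The unproven proposal is that binding fluoride first eases transfer of the aryl group from boron. In practice, giving fluoride that head start can raise low-loading conversion about twofold. High loadings have less room to improve. It follows that a curve measured with everything combined can cross the target too late, and the purchase multiplies that error by 60.

Therefore, n must be measured again with the head start included.

1. Prepare 2.8 mg of boronate (7 µmol) in 300 µL DMA and, separately, about 4.9 mg of copper complex in 100 µL DMA.
2. Dry the fluoride with 0.75 µmol tetrabutylammonium bicarbonate and add 200 µL n-butanol, preserving the final 1:2 alcohol-to-DMA ratio.
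3. Stir the fluoride with the copper alone for 5 minutes at room temperature.
4. Introduce the boronate, stir for 10–15 minutes at 110 °C, cool, and add 1 mL water.
5. Compare replicates against the original procedure, because the gain is known from just one substrate and the stirring time is unoptimized.
6. Retaining the stir, vary boronate and copper together to find the lowest n that meets the target. Select the heating time t, in minutes, to maximize conversion × 2^(−t/109.7).
7. Establish identity by HPLC co-injection, and check resolution from a standard of the protodeboronated arene, which may share the tracer's target.

Buy 24n mg plus a reserve for development and failed runs. If 7 µmol proves sufficient, the base order is 168 mg.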